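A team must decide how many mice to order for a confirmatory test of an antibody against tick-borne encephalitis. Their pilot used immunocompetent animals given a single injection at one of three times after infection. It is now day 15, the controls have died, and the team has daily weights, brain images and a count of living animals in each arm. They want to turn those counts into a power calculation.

Sample size depends on true survival, and today's living fraction equals lasting survivors plus postponed deaths. Antibody can suppress virus without eliminating it, so both kinds of mouse can scan clear and outlive controls.

Only time separates them. Rebound can come two to three weeks after dosing, and death beyond two months after infection. Today's counts could therefore inflate the effect and leave the experiment underpowered.

Follow the pilot for months, then use each arm's final survival. Earlier dosing usually wins, with thin evidence of exceptions. Laboratories disagree, so verify both ranking and durability before ordering.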